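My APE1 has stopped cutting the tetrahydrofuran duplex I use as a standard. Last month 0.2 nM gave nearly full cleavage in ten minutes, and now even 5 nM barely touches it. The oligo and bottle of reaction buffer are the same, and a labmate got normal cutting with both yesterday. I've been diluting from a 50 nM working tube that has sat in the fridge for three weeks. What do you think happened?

Your working tube has most likely lost activity. At 50 nM, APE1 is only about 2 µg/ml, so over three weeks in the fridge much of it can stick to the plastic or unfold. Your labmate's result clears the oligo and buffer.

Make a fresh dilution from the frozen stock and run it beside the old tube, both at 0.2 and 5 nM for ten minutes. Include your labmate's enzyme and a no-enzyme lane.

- If the fresh dilution cuts normally, bin the old tube and carry on.
- If only your labmate's enzyme works, your stock has probably suffered from thawing or warming. Try an untouched aliquot before replacing it.
- If nothing cuts in your hands, check whatever you add separately, especially magnesium and any diluent containing EDTA.

From now on, dilute on the day, on ice and in low-binding tubes, using buffer with 0.1 mg/ml BSA and 1 mM fresh DTT. Keep the concentrated stock in small aliquots at -80°C, with one in 50% glycerol at -20°C for everyday use.

Repeat any measurements that relied on the old tube, since its activity was probably falling throughout. A standard lane giving 30 to 50% cleavage will reveal future losses much sooner than one that goes to completion.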